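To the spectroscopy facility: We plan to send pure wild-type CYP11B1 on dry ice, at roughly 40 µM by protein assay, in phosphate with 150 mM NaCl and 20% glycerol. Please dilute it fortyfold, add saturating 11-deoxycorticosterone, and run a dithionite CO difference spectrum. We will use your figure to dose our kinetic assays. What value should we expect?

Thank you for the details. The method you request detects a derivative of your protein, and indirect methods lose sight of anything that can't meet their additional demands. Our NMR colleagues have a similar problem when mapping where sugars touch proteins. A real contact can vanish from the map because its signal broadens, probably as the sugar binds and releases.

Your enzyme's additional demand is that it become ferrous. Whatever stays ferric will be missing from our figure, so you would add more enzyme than intended and overstate its activity.

Expect less than the true concentration, since dithionite does not fully reduce CYP11B1 even with substrate saturating. We can't predict by how much, so we suggest two different measurements. One aliquot would get 5 mM Cymal-5 and no steroid before dithionite and CO, with absolute spectra to confirm complete conversion. The other would get 400 µM steroid and no reductant, and be quantified with ε393 = 96 mM⁻¹ cm⁻¹ after a clean spin shift. Dose your assays from the untreated stock, as Cymal-5 may bind like a substrate.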